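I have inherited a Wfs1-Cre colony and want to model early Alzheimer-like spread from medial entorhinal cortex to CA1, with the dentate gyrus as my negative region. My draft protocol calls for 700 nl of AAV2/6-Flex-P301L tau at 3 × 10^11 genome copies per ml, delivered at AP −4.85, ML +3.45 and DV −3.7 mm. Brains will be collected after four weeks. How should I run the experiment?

Raise the needle to DV −3.3. That site gives CA1-selective spread, while your drafted depth should label the dentate, with weaker CA1 signal. The driver alone will not keep your negative region clear.

Support for this shift is limited, so begin by injecting a Cre-dependent reporter at each depth. Stain for Wfs1 and reelin, and look for terminals in CA1 stratum lacunosum versus the dentate molecular layer.

In the tau cohort, record every injection's center and ventral reach without seeing the hippocampal results. Analyze any ventral placements separately.

Cut serial sagittal sections from roughly 0.9 to 3.2 mm lateral. In both subfields, count somata at least twice as bright for human tau as negative neurons in that image, and divide by area. CA1 density minus dentate density should be positive in dorsally injected mice.

Finally, collect extra brains at one week, when tau should still be mostly entorhinal. CA1 expresses Wfs1 too, so check there for stray transgene RNA by in situ hybridization.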